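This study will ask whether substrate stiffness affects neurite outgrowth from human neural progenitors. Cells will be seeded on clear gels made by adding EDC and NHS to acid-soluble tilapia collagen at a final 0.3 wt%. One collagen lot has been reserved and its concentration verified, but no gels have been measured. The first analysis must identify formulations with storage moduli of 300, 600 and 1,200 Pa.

All formulations will share an NHS:EDC molar ratio of 0.1, because the conventional 0.5 sacrifices the regular dose response that interpolation requires. Collagen will be kept at pH 3 until mixing, NaCl will be constant, and neutralizing buffer will be excluded to avoid fibrillar clouding.

Calibration gels will contain 22, 50 and 100 mM EDC, which should cover approximately 150–1,500 Pa. Doses of 10 mM or less will be omitted as too low for stable gelation. Doses above 100 mM approach a plateau and would add little.

We will measure G′ by parallel-plate rheometry at 37 °C after 24 hours. Acceptable gels must be transparent and keep G′ above the loss modulus across a frequency sweep.

Because the slope decreases at higher doses, each target G will be located between its two neighboring calibration points:

EDC = C₁ + (G − G₁)(C₂ − C₁)/(G₂ − G₁).

Here C₁ and C₂ are their EDC concentrations, and G₁ and G₂ are their measured moduli. The expected range derives from a single collagen source, so we will verify each calculated formulation before coating with vitronectin and seeding.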